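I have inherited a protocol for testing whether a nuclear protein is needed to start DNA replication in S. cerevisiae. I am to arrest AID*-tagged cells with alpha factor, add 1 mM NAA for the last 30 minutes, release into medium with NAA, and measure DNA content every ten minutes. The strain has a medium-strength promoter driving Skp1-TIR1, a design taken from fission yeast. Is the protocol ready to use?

The step I cannot yet justify is the short incubation. It depends on a tool being quick here because it was improved somewhere else. A plausible piece of engineering plus a precedent in another organism is only a prediction, and the new host may give the opposite result.

If attached Skp1 slows degradation, my cells will leave G1 with the protein still present. Origins would fire, the profiles would look normal, and I would wrongly rule out a role in initiation.

For budding yeast that is the likely outcome. Tethering sounds as though it should assist ligase assembly, yet the fusion needs around two hours to clear a nuclear reporter that plain TIR1 clears in about 20 minutes. No mechanism is known. What the fusion offers is an intact baseline, whereas plain TIR1 costs roughly 30% before any auxin is added.

Since I want a short arrest, I will switch to plain TIR1 under the same promoter. Those timings come from reporters, so I will blot my own protein every five minutes after NAA and release only once it has gone. I will also compare uninduced abundance and replication with the tagged, receptor-free strain. If the basal loss already disturbs S phase, I will return to the fusion and allow two to three hours for depletion.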